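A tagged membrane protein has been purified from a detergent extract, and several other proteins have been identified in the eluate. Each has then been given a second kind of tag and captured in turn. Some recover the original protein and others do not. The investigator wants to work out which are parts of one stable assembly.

Consider what produces each signal.

A pull-down requires association, an accessible tag and survival through capture. Reversing it changes the last two conditions, so a true subunit can fail in one direction. That failure cannot establish nonmembership.

Native electrophoresis removes the capture step. Proteins in one particle travel together, so blotting gently solubilized membranes for both tags should provide the leading evidence, provided the complex survives.

A blot, however, sums tag signal and antibody background. Anti-HA alone can produce a large apparent complex, so each antibody needs an untagged lane.

Extraction also precedes electrophoresis, and detergent can remove one member while leaving the others together. An absent band therefore requires a downward detergent titration before you retag, exclude or settle for association.

Finally, unrelated particles can travel equally far. The rule follows: accept reproducible co-migration plus specific precipitation in either direction. Co-migration alone is provisional, and precipitation alone after titration indicates association.

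Tight clients can satisfy this rule, and findings vary between laboratories. Check whether depleting a known subunit removes your candidate's native band.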